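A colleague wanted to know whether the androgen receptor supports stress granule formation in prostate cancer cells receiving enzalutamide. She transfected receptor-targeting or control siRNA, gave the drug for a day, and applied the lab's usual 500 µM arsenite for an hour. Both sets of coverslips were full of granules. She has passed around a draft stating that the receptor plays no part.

These coverslips show only that both groups can make granules. Receptor knockdown merely slows assembly, and arsenite above about 100 µM conceals the lag. She should repeat near 20 µM, where enzalutamide-sensitized cells respond although neither agent works alone. Since that window has narrow support, she should confirm the lowest dose at which her control cells form clear granules only with the drug. She can then compare the siRNA groups under combined treatment at 30, 60 and 75 minutes. An early deficit that fades by the last fixation means delayed assembly.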